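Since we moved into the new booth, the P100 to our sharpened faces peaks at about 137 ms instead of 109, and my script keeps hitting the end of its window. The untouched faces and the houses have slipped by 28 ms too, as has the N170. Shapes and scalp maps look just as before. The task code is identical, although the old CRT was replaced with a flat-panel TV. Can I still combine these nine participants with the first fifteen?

Yes, almost certainly, once you have corrected the timing. The same 28 ms shift across stimuli and components, with unchanged shapes and maps, is just what display lag looks like. TVs process the picture before showing it, so your trigger now arrives earlier relative to the image.

Here is what I'd do:

- Measure the lag before touching any TV settings. Put a photodiode where the faces appear, record it alongside the triggers for at least 100 trials, and take the mean and spread of the delay. Do the same with the CRT if you still have it, because the correction you need is the difference between them.
- If the delay is steady to within a few milliseconds, move the stimulus event codes later by that difference for the nine new participants. In ERPLAB, Shift Event Codes does this. Then redo epoching, baseline correction and artefact rejection from the continuous data.
- Rerun your script with the original window, and discard the values that hit its edge, since those were not true peaks. The P100 should return to about 109 ms.
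- Subtract the same lag from reaction times, and leave the response markers where they are.

If the delay varies by a frame or so between trials, a fixed shift will correct the average latency but leave some smearing. Your unchanged shapes make that unlikely, and mean amplitudes would tolerate it better than peaks.

Also compare luminance, contrast and visual angle, and check whether the TV applies its own sharpening, which matters for your manipulation. Include booth as a between-participants factor and confirm that the condition effects look similar in both groups.

If you can't get a photodiode, estimate one shift from an independent condition such as the houses, apply it to everything, and report it as an estimate. Comparisons within participants will hold, though absolute latencies will be less certain.

For the remaining sessions, keep the TV settings fixed, since switching to game mode would change the lag again, and record the photodiode every time.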